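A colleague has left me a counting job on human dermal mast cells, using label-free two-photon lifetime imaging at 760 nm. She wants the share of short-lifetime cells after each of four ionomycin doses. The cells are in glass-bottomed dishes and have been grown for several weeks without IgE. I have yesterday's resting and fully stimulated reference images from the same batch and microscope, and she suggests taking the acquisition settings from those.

Can those references stand in for the samples? They could not if I were imaging living dermis. There, long-lifetime cells are nearly three times dimmer than short-lifetime cells, opposite to the order in unsensitized cultures, so borrowed settings tend to miss them. A weaker reversal occurs in frozen sections and IgE-sensitized cultures.

These cells, though, have spent weeks without IgE and will be imaged in their dishes. References and samples are the same preparation on the same instrument. Her suggestion is right, and I will use it.

First, I will keep the references' power, detection band, binning and focal height. Signal scales with power squared, so the counts apply at that power only.

Second, I will read the binned counts of the dimmer reference. That should be the stimulated one, because resting, unsensitized cells are roughly 1.4 times brighter. Exposure is then reference time × required photons / reference photons. If that dish supplied two thirds of the photons my fit needs, for example, I would expose for 1.5 times as long.

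Third, I will put the detection threshold between the background and the fainter stimulated cells. The same threshold and exposure will serve all four doses, and I will exclude debris by size and shape.

Fourth, I will fit two exponentials to each cell's decay and calculate τm = (a1τ1 + a2τ2)/(a1 + a2), where the a values are amplitudes and the τ values are lifetimes. The two reference distributions will show me where to put the boundary between long and short.

Finally, I will divide the number of short-lifetime cells by the total in each dish and plot that share against dose, with the spread between replicate dishes. Yesterday's images provide all the brightness calibration this job needs, so I can book the microscope.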